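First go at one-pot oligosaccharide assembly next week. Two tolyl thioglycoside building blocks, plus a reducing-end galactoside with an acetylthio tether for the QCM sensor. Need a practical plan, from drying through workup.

Use preactivation and add the galactoside last, once the promoter is spent. Adding promoter with a thioacetate already present can give very little product, probably because it attacks that sulfur too. Rehearse the final coupling on 5 mg, checking the mass and the S-acetyl singlet near 2.3 ppm. I'm assuming your middle block has one free hydroxyl and both donors have participating 2-esters.

Coevaporate each block three times with toluene and leave under vacuum overnight. Stir the first donor (0.1 mmol) with freshly activated 4 Å sieves (300 mg) in dry dichloromethane (3 mL) under argon for an hour.

At −78 °C, add AgOTf (3 equivalents) in ether, then fresh p-toluenesulfenyl chloride (1.0) directly into the solution, since it freezes on the wall. After 5 to 10 minutes, confirm activation by TLC and add the middle block (0.9) with TTBP (1). Warm to about −20 °C until it is consumed, then recool. Add AgOTf (1) and sulfenyl chloride (0.9, or less if the first coupling was poor, to avoid excess). Once the color has faded and TLC shows no disaccharide donor, add the galactoside (0.8) and warm to 0 °C over 1 to 2 hours.

Quench with bicarbonate, filter through Celite, wash, dry and chromatograph. Avoid prolonged base, which frees the thiol.

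If the first donor is much more reactive than the second, NIS/TfOH is simpler for joining those two, but isolate the disaccharide and still preactivate it for the galactoside. If the rehearsal damages the thioacetate or the activated donor doesn't last, couple the disaccharide as an imidate with TMSOTf.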